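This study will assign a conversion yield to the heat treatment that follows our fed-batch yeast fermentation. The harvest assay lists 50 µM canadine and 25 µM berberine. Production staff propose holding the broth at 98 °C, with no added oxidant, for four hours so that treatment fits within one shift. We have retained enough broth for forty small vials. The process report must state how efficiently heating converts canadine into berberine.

The proposed four-hour hold is long enough to remove most canadine but probably far too short to finish making berberine. Much of the apparent loss at that stage can still become product, and 36 hours can deliver roughly four times as much. We will therefore let the berberine curve set the duration.

Triplicate capped vials with identical air headspace will be assayed at 0, 4, 12, 24, 36 and 48 hours, with calibration reaching 75 µM. Treatment will count as complete when berberine shows no increase beyond replicate error over twelve hours. Spare vials will cover later times if necessary.

Efficiency will be calculated as (berberine in µM − 25)/50. Omitting the subtraction would inflate it by fifty percentage points. We will not substitute a literature value, since net yields span approximately one third to four fifths.

Slowly reacting intermediates are the inferred cause of the delay. To check this, we will test whether late berberine gains exceed canadine losses over the same interval. Any deficit will be entered as loss only after berberine plateaus or declines.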